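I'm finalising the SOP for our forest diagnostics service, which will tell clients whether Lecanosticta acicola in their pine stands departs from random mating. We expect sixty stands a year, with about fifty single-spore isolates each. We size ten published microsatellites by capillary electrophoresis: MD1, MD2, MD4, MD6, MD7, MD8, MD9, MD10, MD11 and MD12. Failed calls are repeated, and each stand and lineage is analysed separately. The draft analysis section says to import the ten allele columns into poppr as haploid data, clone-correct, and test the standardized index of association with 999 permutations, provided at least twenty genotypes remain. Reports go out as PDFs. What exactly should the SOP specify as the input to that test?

The test compares my observed genotypes with copies in which each column has been shuffled independently. I want the only difference between them to be the effect of nonrandom mating, so I need to consider what else that shuffling destroys.

It breaks up repeated clones, but clone correction deals with those. It erases associations from pooled populations, but I already separate stands and lineages. Single-spore isolates justify haploid coding, and repeating failed calls limits patterned missing data. Twenty genotypes gives modest power and 999 permutations gives adequate resolution, so neither should manufacture departures.

Shuffling also breaks physical connections between markers. Ten published names establish that there are ten primer pairs, but they don't establish ten independently segregating loci. Two assays could sit close together on a chromosome, or even amplify the same repeat with different flanks. Their alleles would then travel together in a freely mating population. Repeat electrophoresis would reproduce that perfectly, and clone correction would leave it intact. Nothing in my draft establishes where these markers lie, and I can't identify an offending pair from their names.

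Would one pair matter? Ten columns give 45 pairs, so one fully redundant pair would add roughly 0.02 to the standardized index if the variances were similar, and more if several other markers were nearly monomorphic. With a few dozen genotypes, that could tip a test into significance. The same bias would recur across sixty stands a year and look like consistent biology. Locating the primers in a genome assembly is a small, one-time job that addresses this directly.

I'll specify clone-corrected haploid genotypes, per stand and lineage, with one column per physically distinct, not closely linked locus. Before release, I'll map all ten primer pairs to an L. acicola assembly, keep only the most informative marker from any overlapping or closely linked group, and fix that list in the SOP for clone correction and testing. Redundancy is an unconfirmed risk, but I'm sure the test requires independent loci.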